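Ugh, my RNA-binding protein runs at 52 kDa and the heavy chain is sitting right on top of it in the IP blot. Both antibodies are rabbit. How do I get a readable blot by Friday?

Switch to a secondary that recognizes only native IgG, such as Rabbit TrueBlot, VeriBlot or Cell Signaling's conformation-specific anti-rabbit. These see your blotting primary but largely ignore the denatured heavy chain, so you can keep both antibodies and use leftover IP sample. Borrow one or order it today.

The IP antibody must be fully denatured for this to work, so boil for 5 to 10 minutes in sample buffer with fresh 50 to 100 mM DTT. Block in 5% milk, use your primary as usual, and start the secondary around 1:1,000 for an hour. Check that it's the HRP conjugate, and expect a longer exposure. Run input, an IgG control IP, and your antibody on beads without lysate. That last lane tells you whether anything left at 52 kDa is heavy chain.

If you can't get one in time, ask around for light-chain-specific anti-rabbit HRP, which moves the main antibody signal to 25 kDa. Protein A-HRP also prefers intact IgG and often works well enough. Rerun the sample if you can, since stripping may leave old secondary behind.

With only your usual secondary, repeat the IP and keep the antibody on the beads. Crosslink it to protein A with 20 mM fresh DMP in 0.2 M borate pH 9 for 30 minutes, quench with ethanolamine, and prewash briefly with 0.1 M glycine pH 2.5 to remove uncoupled antibody. After the IP, elute with the same glycine and neutralize with Tris. This costs about a day and can weaken some antibodies.

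The option that needs no new reagents is to elute a fresh IP in sample buffer without reducing agent at 70°C for 10 minutes. Most IgG then stays near 150 kDa, well clear of your protein. Run a nonreduced input alongside, and keep these lanes away from reduced samples and ladder, because reducing agent diffuses sideways. I'd try that while the secondary ships.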